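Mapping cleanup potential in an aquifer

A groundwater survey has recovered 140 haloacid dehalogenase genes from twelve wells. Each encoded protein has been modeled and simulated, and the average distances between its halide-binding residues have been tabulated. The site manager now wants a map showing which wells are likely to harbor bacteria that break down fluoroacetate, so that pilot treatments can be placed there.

A map based on counting tight halide pockets could send the pilots to the wrong wells. Simulated compactness does not reliably distinguish defluorinators, nor does ancestry. Specificity depends partly on residues beyond the active site, notably the C-terminus.

Instead, align the complete proteins with assayed positives and negatives, one-hot encode the variable columns, and train a random forest on the assayed enzymes. Check it on withheld sequence clusters, then provisionally mark wells containing genes scoring above about 0.8. This predictor is only lightly validated, so measure fluoride release before siting any pilot.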